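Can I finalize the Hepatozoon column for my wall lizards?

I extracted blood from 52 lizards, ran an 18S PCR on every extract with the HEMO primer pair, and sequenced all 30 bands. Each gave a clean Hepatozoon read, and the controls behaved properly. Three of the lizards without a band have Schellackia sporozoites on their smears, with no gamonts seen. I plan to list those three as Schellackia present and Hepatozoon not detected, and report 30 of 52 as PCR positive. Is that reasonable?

Go ahead and report 30 of 52, or 58%, as prevalence detected by conventional PCR, scoring those three as planned. Schellackia complicates the call when the screen uses HepF300/HepR900, which can amplify it preferentially and conceal Hepatozoon in the same animal. You used the HEMO pair, which is hemogregarine-specific, so Schellackia was not competing for amplification. Those lizards have already had the test that would resolve such a doubt, and their negatives stand on the same footing as your others. "Not detected" is the right wording.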